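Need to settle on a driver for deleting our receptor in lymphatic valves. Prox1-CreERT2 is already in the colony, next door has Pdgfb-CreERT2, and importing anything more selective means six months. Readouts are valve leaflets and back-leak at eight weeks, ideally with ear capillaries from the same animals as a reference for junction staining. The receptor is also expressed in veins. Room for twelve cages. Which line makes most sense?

Use Prox1-CreERT2. It deletes well in valves and is ready to breed. It spares most venous endothelium, but hits venous valves and lymphatic capillaries, so your junction reference must come from littermates.

- Cross Cre-positive flox/flox to flox/flox, allowing four breeding cages and eight for cohorts.
- For maintenance, try 75 mg/kg tamoxifen daily for five days at five weeks, dosing Cre-negatives too. For valve maturation, use about 50 micrograms daily at P1 to P3.
- Confirm receptor loss in the first litter and inspect the saphenous or femoral vein valves.

Pdgfb-CreERT2 can target lymphatic valves while largely sparing lymphatic capillaries, but also deletes in blood endothelium, a confound given your venous expression. It hits collector walls too, and damaged collectors can disorganize buttons in the undeleted capillaries draining into them, so you'd still need littermates as your reference. I'd only import a valve-selective line if separating valve from collector wall effects proves essential.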